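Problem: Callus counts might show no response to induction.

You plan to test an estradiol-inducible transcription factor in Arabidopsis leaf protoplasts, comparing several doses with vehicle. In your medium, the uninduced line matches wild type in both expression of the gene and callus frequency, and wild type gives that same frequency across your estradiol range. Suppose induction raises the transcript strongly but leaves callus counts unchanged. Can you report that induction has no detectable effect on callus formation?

Explanation: Flat counts arise when induction adds nothing to what the vehicle culture already does. That can mislead if the vehicle culture already shows the phenotype. For example, XVE-YUC1 mesophyll protoplasts form callus more often than wild type without estradiol, probably owing to leaky expression. Induced versus vehicle hides that gain, so such a line must be compared with identically treated wild type at every dose, including zero.

Assessment: Your uninduced line is equivalent to wild type in expression and phenotype, so there is no gain concealed in the control, whether from a leak or from the insertion site. Estradiol itself does not shift wild-type callus frequency either. The vehicle wells are therefore a sound negative control, and the ordinary reading applies.

Action: Divide each preparation between vehicle and estradiol, with equal solvent and cell density. Score all wells at the same age, repeat with independent preparations, and calculate the induced-minus-vehicle difference with its confidence interval. If the transcript rises and the counts stay level, report that induction has no detectable effect on callus formation at those doses.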